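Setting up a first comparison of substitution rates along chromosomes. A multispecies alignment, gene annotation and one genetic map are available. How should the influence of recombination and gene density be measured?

Estimate substitution rates in nonoverlapping windows and regress them on recombination and gene density together, since the two predictors are often correlated. Start with 1 Mb windows for a mammal-sized genome, or about 100 kb for a compact one, and go no finer than the map supports.

Put everything on one assembly. Keep confidently orthologous sequence, mask exons, conserved elements and repeats, and drop windows with less than about 20% of their sequence left. In vertebrates, treat CpG sites separately. Then estimate branch lengths per window on a fixed species tree, using phyloFit or IQ-TREE with an HKY or GTR model. For very close species, pairwise divergence is enough and avoids forcing one tree on every region.

Calculate recombination in cM/Mb by interpolating map positions at window edges, excluding large marker gaps. Measure gene density as the fraction of coding bases before masking. Fit relative rate against both standardized predictors, with chromosome as a factor and sex chromosomes analyzed separately. Report slopes and partial R squared, with intervals from 1,000 bootstraps of contiguous blocks, initially five to ten windows long. Plot the relationships too, and switch to splines if they bend.

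Run the model with and without GC content and distance to the chromosome end. GC is partly a consequence of recombination, so adjusting for it can remove real signal. A useful companion is to repeat the analysis using only A/T and G/C swaps, which are largely unaffected by GC-biased gene conversion. If rates curve upward at the chromosome ends, also fit the middle half alone and report both slopes, because fast, highly recombining ends can make the overall slope positive when the interior one is negative. This may not hold in your group, so check each chromosome with a few cutoffs.

Interpretation depends on depth. Among close species, selection at linked sites changes divergence through ancestral diversity, even with a constant substitution rate, whereas long branches mostly reflect mutation and fixation biases. If protein constraint is the interest, use dN/dS instead. With only one map, trust the branches nearest the mapped species most and exclude rearranged regions.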